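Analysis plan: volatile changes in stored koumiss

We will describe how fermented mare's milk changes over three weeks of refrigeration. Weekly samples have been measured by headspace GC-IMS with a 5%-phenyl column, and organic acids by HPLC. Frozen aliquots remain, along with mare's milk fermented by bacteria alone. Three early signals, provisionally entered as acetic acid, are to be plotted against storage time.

First, we will run bacteria-only milk containing at least as much assayed acetic acid as the koumiss. Missing signals would argue against the assignment, and acid trends would then come from HPLC. Even 700 mg/L can escape IMS detection in dairy, and ethyl acetate plus diacetyl can supply three convincing substitutes.

Because this overlap varies between laboratories, we will inject all three compounds individually and base any tentative renaming on those runs. Where diacetyl and the acid coincide, we will try a polar column or heat the drift tube to about 120 °C.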